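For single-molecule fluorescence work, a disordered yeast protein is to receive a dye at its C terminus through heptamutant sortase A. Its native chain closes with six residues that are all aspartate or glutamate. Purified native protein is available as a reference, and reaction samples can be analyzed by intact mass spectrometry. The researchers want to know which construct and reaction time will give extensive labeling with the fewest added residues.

Insert one glycine between the acidic end and the recognition motif, in addition to the customary one following the motif.

The reason lies in how the product signal builds up. In a simple first-order picture, the unreacted fraction at time t is exp(−kt), so reaching 90% conversion takes about 2.3/k. Disorder exposes the motif but does not ensure a large k, and adjacent acidic residues can reduce it. One glycine can bring the required time down to a few hours. A ten-residue glycine-serine spacer can bring it under about half an hour, which suits an unstable protein.

Because k also depends on conditions, and these figures come from sparse evidence with plentiful partner, determine the time directly. Use the planned dye concentration at room temperature and sample at 30-minute intervals through four hours.

Lost substrate becomes either product or hydrolyzed protein, so conversion equals product area divided by the combined deconvoluted areas of all three, with adducts credited to their parents. Stop once that ratio flattens, and compare the product spectroscopically with the native reference.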